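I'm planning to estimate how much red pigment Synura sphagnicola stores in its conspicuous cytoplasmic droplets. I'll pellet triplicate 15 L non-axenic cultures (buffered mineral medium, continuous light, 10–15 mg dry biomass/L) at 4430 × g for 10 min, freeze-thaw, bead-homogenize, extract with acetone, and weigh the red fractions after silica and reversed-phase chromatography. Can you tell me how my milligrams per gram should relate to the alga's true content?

Your milligrams per gram should be a reasonable but probably low estimate of the alga's true content, provided the final fractions are clean and thoroughly dry. Report it as an isolated yield under your growth conditions.

Most steps lose pigment. Any cells that rupture during harvest can shed droplets into the supernatant, extraction is rarely complete, and each column retains some material. As a rough illustration, 80% recovery in the extraction and in each of two columns would leave about half of what you started with. Re-extracting until the pellet is colourless and working cool in dim light will narrow the gap.

Bacteria will pellet too, but to supply much of the red material they would have to be both abundant and strongly pigmented. A mineral medium leaves them living mainly on algal exudates, so they should be a small share of a healthy culture's biomass, and you can already see the red pigment concentrated inside the algal cells. Their practical effect is to add a little dry weight, nudging your figure slightly lower.

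Each culture provides about 150–225 mg of dry biomass, so every 10 mg/g recovered corresponds to only 1.5–2.3 mg of pigment. Dry the fractions to constant mass, use a balance reading to 0.01 mg or better, and give the mean and spread of the triplicates. That spread will describe reproducibility, since all three share the same systematic losses.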